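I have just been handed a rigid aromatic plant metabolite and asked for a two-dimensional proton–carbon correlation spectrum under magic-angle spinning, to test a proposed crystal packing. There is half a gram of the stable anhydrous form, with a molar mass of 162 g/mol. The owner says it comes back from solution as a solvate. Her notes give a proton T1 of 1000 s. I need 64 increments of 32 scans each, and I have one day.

Untreated, that comes to a month, and trimming scans cannot close the gap. I need faster relaxation without solvent. Paramagnetic copper, milled in dry, can take T1 down to about a second.

I'll ball-mill 200 mg with 2.7 mg of anhydrous CuCl2 (1.6 mol%) at 30 Hz for half an hour. I can't assume this compound tolerates that, so I'll take diffraction patterns on either side of milling and retry more gently on fresh powder if they differ. Then I'll check linewidths, remeasure T1, and wait 1.3 times T1 between scans.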